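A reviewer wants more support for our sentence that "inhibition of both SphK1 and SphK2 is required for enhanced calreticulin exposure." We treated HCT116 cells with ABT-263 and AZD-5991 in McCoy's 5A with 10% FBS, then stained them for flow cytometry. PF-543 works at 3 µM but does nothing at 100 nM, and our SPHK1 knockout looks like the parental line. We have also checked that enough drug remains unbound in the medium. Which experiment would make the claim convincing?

You need to test it in delipidated serum, and the claim may change. Your inhibitor and knockout experiments share a weakness: FBS provides sphingosine-1-phosphate (S1P) whether or not the cells can make it. Measuring unbound drug says nothing about that supply.

Seed for 24 hours in complete medium, rinse, and switch to 5% delipidated or 5% ordinary FBS, ideally from one lot. Retune the mimetics to a submaximal response in each, beginning near 0.25 µM ABT-263 and 0.125 µM AZD-5991 for delipidated wells. Run a PF-543 series with and without them for 20–24 hours, and include your knockout.

For each serum, report combined treatment divided by mimetics alone. Should 100 nM now enhance calreticulin in parental cells, SphK1 inhibition is probably sufficient under those conditions. Should micromolar doses remain necessary despite confirmed SphK1 inhibition, SphK2 or off-target activity becomes more credible.

Support for S1P masking is narrow, and other lipids disappear too, so try reversing any gain with albumin-bound S1P at your regular medium's measured concentration. Until then, withdraw the isoform claim.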